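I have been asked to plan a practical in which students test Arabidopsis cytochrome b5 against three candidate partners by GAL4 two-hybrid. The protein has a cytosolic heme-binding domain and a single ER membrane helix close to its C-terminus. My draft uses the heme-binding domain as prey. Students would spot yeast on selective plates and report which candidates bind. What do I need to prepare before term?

Above all, I need a prey that still has its tail anchor. The lettuce ER transcription factor LsNAC069 interacts selectively in ordinary GAL4 two-hybrid with its anchor on, and its soluble fragment misses partners confirmed in plant cells. I can't assume cytochrome b5 is the same, but it might be, and my draft would then teach students to reject real partners.

First, I'll clone full-length b5 through its native stop codon, with the activation domain at the N-terminus. The matching deletion will end just before the helix. Baits will also be full length, minus any cleavable signal peptide, with the DNA-binding domain at the N-terminus.

Second, each bait gets paired with intact b5, the deletion, empty prey vector and an unrelated prey. Both b5 preys also get paired with empty bait vector and an unrelated bait. Anchored constructs are not perfectly selective, so those controls deserve their plate space.

Third, students will spot every combination on medium selecting only for the plasmids, then score histidine and adenine selection. I'll blot for the fusions, since a missing protein would also leave a blank spot.

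Fourth, they'll read the two preys together. With clean controls, growth from both means the anchor is dispensable for that signal. Growth from intact b5 alone, with the deletion expressed, means the signal needs the anchor region. If neither grows, the pair stays unresolved, and the next attempt is an anchorless partner or split-ubiquitin.

Finally, the worksheet will ask how to confirm a hit in plant cells, because not every yeast positive holds there. I'll look for co-localization and reciprocal co-immunoprecipitation, with N-terminal tags and an anchorless control.

I'll pilot the whole set before term and give every bench both preys, with intact b5 as the main test.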